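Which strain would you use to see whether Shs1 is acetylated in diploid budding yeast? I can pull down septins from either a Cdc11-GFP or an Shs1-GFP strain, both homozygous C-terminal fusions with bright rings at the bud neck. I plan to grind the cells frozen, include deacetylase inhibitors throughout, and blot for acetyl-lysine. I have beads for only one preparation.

Best answer: The usual fear is losing acetyl groups after lysis, which your inhibitors already address.

What separates your options is whether the molecule you measure also carries the handle. A handle can interfere with some interactions while everything looks fine under the microscope. In leaves, swapping fluorescent fragments between two binding partners can leave them glowing yet hide one of their locations, possibly by blocking a sorting signal.

Your bright rings similarly say nothing about acetylation. Shs1 with GFP on its tail gives far less acetyl signal per unit protein, for reasons unknown, so you might call it unmodified.

Spend the beads on Cdc11-GFP and read the untagged Shs1 that comes along. The complex tolerates washes in 300 mM sodium acetate plus 0.5% NP-40. Use 7.5% gels, since Cdc3 runs close by, and save some eluate for silver staining and mass spectrometry to establish which band is Shs1.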